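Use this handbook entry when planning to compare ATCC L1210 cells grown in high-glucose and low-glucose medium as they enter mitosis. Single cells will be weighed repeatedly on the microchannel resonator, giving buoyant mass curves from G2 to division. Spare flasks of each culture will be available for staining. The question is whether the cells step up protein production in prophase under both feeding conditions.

Expect mass accumulation to rise around prophase in both media, because this stock shows the rise across nutrient conditions. Swelling contributes to it, so a steeper curve cannot answer the protein question.

1. Split each culture into a vehicle arm and an arm with 10 µM EIPA. Add the drug 1–4 hours before mitosis and keep it in the measurement medium. This is the essential comparison, because EIPA inhibits swelling and removes the extra accumulation while leaving protein synthesis unchanged.

2. Let the cells reach mitosis on their own. Collecting them by mitotic arrest suppresses both mass accumulation and translation.

3. Weigh about once a minute, and time mitotic entry with a marker that does not depend on swelling. Otherwise the drug would erase the landmark used to align the curves.

4. Check volume or density to confirm that swelling is blocked, and check that G2 growth is preserved. A generally sick cell could also lose its peak.

5. Divide the highest early mitotic rate by the highest late G2 rate for each cell. The untreated excess is typically about 15%, small enough to disappear if you average through the metaphase slowdown.

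6. Pulse spare flasks from all four arms with O-propargyl-puromycin for 10 minutes, and normalise prophase labelling to G2 labelling within each arm. Confirm that EIPA leaves translation unchanged in each medium. Assaying only untreated cells would show two signals rising together and invite you to explain one by the other.

7. Keep the EIPA slopes labelled as mass accumulation. Translation stays elevated when the peak is gone, so treating them as corrected values could understate biosynthesis.

8. Tabulate mass gain and translation separately. Describe the rise that EIPA removes as EIPA-sensitive, and conclude that protein production steps up in a given medium if its untreated prophase labelling exceeds its G2 labelling.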